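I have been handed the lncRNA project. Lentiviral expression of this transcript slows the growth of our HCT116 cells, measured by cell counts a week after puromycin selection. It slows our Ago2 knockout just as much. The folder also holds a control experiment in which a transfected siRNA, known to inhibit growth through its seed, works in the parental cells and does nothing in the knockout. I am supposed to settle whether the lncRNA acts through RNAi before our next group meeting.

My first impulse is to say no. But that siRNA arrived in one pulse, and our transcript is made continuously. Seed repression needs no slicing, so Ago1, Ago3 and Ago4 can carry it out. Ago2 loss can disable a transfected siRNA while expressed shRNAs keep working in the same cells. Perhaps steady production favors loading into the other Argonautes, though that is unproven.

What I need most is a control made the way our transcript is made. I will put at least two known seed-acting shRNAs and a scrambled hairpin into comparable lentiviral vectors, with the same selection and counting day. I will check expression and compare each construct with its own negative control within each genotype.

I must read the hairpins first. If they stop working in the knockout while the lncRNA carries on, I have evidence against RNAi. If they still work, this knockout cannot exclude it. Until they are run, my slide can only say, "Ago2 is not required in these cells, and RNAi remains possible." Persistence does not support RNAi either.

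If the hairpins persist, I will also remove Ago1 and Ago3, repeat the controls, and measure Ago4, which can rise in a triple knockout. I will try a second cell line too. Drosha or Dicer knockouts are no shortcut, because fragments can load without either enzyme.

Then I will pull down all four Argonautes with the T6B peptide and sequence their small RNAs from lncRNA and empty-vector cells. I will divide lncRNA-derived reads of 18–25 nucleotides by all reads, extract seeds at positions 2–7, and test abundant species as siRNAs. If seed-toxicity scores are available, I will compare enriched and depleted endogenous RNAs, treating that as correlative.

The evidence for this delivery mismatch is narrow, and labs disagree. Anyone using these notes should check it by running both control types in their own cells.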